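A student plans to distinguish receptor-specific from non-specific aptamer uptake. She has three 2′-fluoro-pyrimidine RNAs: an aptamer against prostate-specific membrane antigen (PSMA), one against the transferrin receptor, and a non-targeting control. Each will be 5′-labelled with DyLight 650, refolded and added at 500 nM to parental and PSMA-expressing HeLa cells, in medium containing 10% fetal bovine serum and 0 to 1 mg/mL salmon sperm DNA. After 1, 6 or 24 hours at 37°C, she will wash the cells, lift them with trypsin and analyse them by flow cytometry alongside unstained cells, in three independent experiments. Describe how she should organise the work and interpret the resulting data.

I first wonder whether the dye will still be attached to intact RNA. Serum contains nucleases, but 2′-fluoro pyrimidines block the dominant RNase A-type attack. Most of a 500 nM dose would have to disappear to erase specific binding, which is unlikely in 10% serum over 1 to 6 hours. Fragments may add background by 24 hours, but should not favour PSMA-expressing cells. A denaturing gel of that medium would check the late point.

Next I consider what else brings dye into cells. At 500 nM, pinocytosis and sticking through the backbone or dye could be substantial, and dead cells stain brightly. Salmon sperm DNA competes for polyanion-binding sites but won't abolish fluid uptake. At the top dose it could also bind some of the divalent ions needed for folding, though the titration and transferrin receptor aptamer should help expose any general interference.

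Trypsin also does more than lift cells, since it can remove receptor ectodomains with their bound aptamer. That helps when measuring uptake, although stripping may be incomplete. A sample bound at 4°C and then trypsinised would show how much surface signal remains.

I would have her run all three RNAs on both lines across the DNA titration, with matched labelling and refolding, adding the DNA first and staggering starts for a common harvest. She should gate live single cells, subtract each line's unstained median, and compare each aptamer with the control at the same time and DNA dose. PSMA-specific uptake is an excess over control that appears only in PSMA-expressing cells and survives competitor. The transferrin receptor aptamer should exceed control in both lines. Signal shared with the control, or PSMA aptamer signal equal in both lines, is non-specific. I expect background to rise with time and fall with DNA, making the blocked 1 and 6 hour samples the clearest.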